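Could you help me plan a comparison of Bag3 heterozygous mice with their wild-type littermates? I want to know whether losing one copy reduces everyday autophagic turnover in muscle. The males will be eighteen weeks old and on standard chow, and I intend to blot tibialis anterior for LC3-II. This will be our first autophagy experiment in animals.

Hold back the heterozygotes until you have tested fed wild types. Colchicine usually makes LC3-II build up in fed muscle, but experience varies between laboratories, and matching genotypes would mean little if your controls did not respond.

1. Inject wild types intraperitoneally with vehicle or 0.4 mg/kg colchicine on two consecutive days. Blot with a loading control and a lysate known to contain LC3-II.
2. If colchicine clearly increases the band, run both genotypes fed. Flux for each is the colchicine signal minus the vehicle signal.
3. If the positive lysate is blank, repair the blot. If only the increase is missing, review injections, sensitivity and group size. Do not escalate, as 0.6 mg/kg can be fatal.
4. If that review finds nothing, record basal flux as unresolved. Fasting during treatment brings out accumulation in mice like yours, at the cost of considerable weight loss. Obtain specific ethical approval, set humane endpoints, provide water and monitor closely. Then add fasted drug and vehicle groups for each genotype, and report their difference as induced flux.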